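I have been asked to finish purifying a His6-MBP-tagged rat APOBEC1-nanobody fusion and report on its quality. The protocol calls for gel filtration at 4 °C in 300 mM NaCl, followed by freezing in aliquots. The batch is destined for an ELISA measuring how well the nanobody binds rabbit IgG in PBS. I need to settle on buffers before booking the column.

I will keep the 300 mM NaCl for purification and storage, and use PBS for the ELISA. Salt and temperature would worry me if this protein had to edit RNA, since purified rat APOBEC1 fusions without cofactors can lose Sanger-detectable activity at 75 mM NaCl or 25 °C. That varies between labs, and anyone wanting edits should check their own prep against a reaction at 37 °C in about 20 mM NaCl. My batch only has to bind an antibody. High salt is fine for purifying and storing it, and PBS suits binding and washing.

I will equilibrate the column in the specified cold buffer, load the clarified sample and collect fractions. After checking them by SDS-PAGE, I will pool the full-length protein from the main peak, leaving out the void volume. Then I will measure its concentration and freeze single-use aliquots, with the buffer composition on the label.

The ELISA gets a dilution series in PBS-based blocking buffer, with wells lacking IgG as the background control. I will book the column and follow the protocol as written.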